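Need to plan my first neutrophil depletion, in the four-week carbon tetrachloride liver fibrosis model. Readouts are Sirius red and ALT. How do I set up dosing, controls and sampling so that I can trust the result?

I'd use murinized anti-Ly6G (1A8, mouse IgG2a) and pilot it first, because sustaining depletion for four weeks is the hard part. Rat 1A8 often fails within a week or two.

- Give CCl4 at 0.5 mL/kg intraperitoneally, diluted in corn oil, twice weekly.
- Start antibody a day earlier, at 100 to 200 micrograms intraperitoneally three times weekly.
- Run oil and CCl4 groups, each with anti-Ly6G or matched isotype. Start with 10 to 12 mice per CCl4 group and five per oil group, matched for age and sex and randomized across cages.
- Count blood neutrophils and monocytes weekly, just before dosing, aiming for at least 90% neutrophil depletion. Treatment masks surface Ly6G, so gate neutrophils as CD11b+, CD115-negative, Siglec-F-negative, Ly6C-intermediate cells with counting beads.
- Murinized 1A8 can raise monocytes, which could themselves alter fibrosis. Check whether it does in your model by comparing absolute counts with isotype in blood (CD115+) and liver digests (Ly6C-high).
- Measure ALT 24 hours after the first and last CCl4 doses, since altered injury can itself change fibrosis.
- Harvest 72 hours after the last dose. Quantify Sirius red blind in the same lobes, excluding capsule and large vessels, and check liver depletion with S100A9 staining and morphology.

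Pilot three or four CCl4-treated mice per antibody for the full four weeks. If neutrophils rebound, deplete during only the first or last two weeks. If monocytes rise, confirm your result with a regimen verified to leave them unchanged, trying a short rat 1A8 course or genetic neutropenia. Freeze some liver for hydroxyproline as an independent collagen measure.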